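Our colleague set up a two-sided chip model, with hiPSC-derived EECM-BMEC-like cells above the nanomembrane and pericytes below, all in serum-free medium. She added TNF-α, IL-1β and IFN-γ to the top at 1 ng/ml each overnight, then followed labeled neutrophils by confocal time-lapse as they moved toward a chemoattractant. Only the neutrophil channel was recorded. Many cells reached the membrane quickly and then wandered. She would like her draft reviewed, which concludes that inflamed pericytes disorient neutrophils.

The conclusion has to wait until she shows that endothelium still covered the membrane. Overnight, this mixture can remove these cells at 50 to 100 pg/ml per cytokine, and she used at least ten times that. Pericytes should not be counted on to protect the barrier. Large holes would let neutrophils settle straight onto the membrane and might erase the attractant gradient, which could explain the wandering.

She should expose fresh cocultures to 0, 1, 10, 25, 50 and 100 pg/ml each, keeping the medium, duration and dosing side unchanged. Before adding neutrophils, she should survey every live membrane by phase contrast and note whether any gaps exceed one cell. Because pericytes could be mistaken for coverage, she should also count nuclei and examine junctions in the endothelial plane of companion chips. Lucifer yellow passage and ICAM-1, each compared with same-day controls, will then show leak and activation.

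About 10 pg/ml is the likely choice for tracking, since 25 pg/ml tends to break the barrier. That guidance rests on a single line and platform, so her own series should decide.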